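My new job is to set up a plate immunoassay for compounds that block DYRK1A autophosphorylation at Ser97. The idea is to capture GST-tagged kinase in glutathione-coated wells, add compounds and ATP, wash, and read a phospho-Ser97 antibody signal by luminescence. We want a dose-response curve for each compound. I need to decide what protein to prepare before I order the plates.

Most people would coat the wells with wild type, perhaps treating it with phosphatase to lower the background. That would leave me no reaction to measure. Ser97 is phosphorylated during folding, and the dephosphorylated mature enzyme does not put it back. Cold-expressed wild type starts lower, but also gains essentially none with ATP. A sensitive plate reader cannot change that.

I need cold-expressed Y319E, which does gain phospho-Ser97, probably because glutamate imitates a phosphotyrosine required beforehand. I will give it N-terminal GST and C-terminal Twin-Strep tags and induce it from a cold-shock vector in Rosetta(DE3)pLysS with 1 mM IPTG for 24 hours at 6 °C. After Strep-Tactin purification, I can capture it in the wells.

At 37 °C, each well will get compound for 30 minutes, 0.1 mg/ml BSA for another 30, and 100 µM ATP for two hours. I will fit four-parameter logistic curves to (compound − no ATP)/(vehicle − no ATP), treating the potencies as provisional. The plates will use Y319E, and I will confirm hits by adding them before cell-free translation of wild type.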